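Compression tests are meant to measure the strength of a protein gel's network. Yet calcium-thickened legume suspensions hold bubbles, which heat enlarges. The resulting gels can test softer, probably because of voids, with their networks no weaker.

Network statistics are meant to reveal what distinguishes disease genes. Those genes concentrate in biological functions with unusual connections of their own, so comparison with random genes usually exaggerates their distinctiveness. Both measurements admit an unwanted contribution.

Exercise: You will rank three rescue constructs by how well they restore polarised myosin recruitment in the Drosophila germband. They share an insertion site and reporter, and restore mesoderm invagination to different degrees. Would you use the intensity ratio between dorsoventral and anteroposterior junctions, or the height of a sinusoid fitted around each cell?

Solution: The candidates differ in a side property, and whichever has more of a score-raising property will be flattered. Alignment enters here as voids or gene function did above. Stronger invagination can rotate enriched junctions into the dorsoventral class, so the best furrow could win without recruiting more myosin. This is not a consistent finding across laboratories, and you should check it.

Choose the sinusoid, which needs no matched control set because its height ignores direction. Fit intensity against twice the junction angle and extract each cell's amplitude before averaging, or differently oriented cells will cancel. Rank constructs on amplitude and its rate of change, and plot alignment separately to see whether it explains any disagreement with the ratio.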